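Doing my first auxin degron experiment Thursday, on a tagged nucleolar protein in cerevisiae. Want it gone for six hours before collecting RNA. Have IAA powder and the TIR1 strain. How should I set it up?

Add IAA to 500 µM in log-phase cultures. Make a fresh 500 mM stock in ethanol (about 88 mg/mL), protect it from light and dilute it 1:1,000. Check that the tagged protein and TIR1 are in the same strain, and if TIR1 has a GAL promoter, grow in raffinose and induce with galactose an hour or two beforehand.

Start an overnight on Wednesday, then dilute and allow two doublings on Thursday. Treat at about OD600 0.05, diluting with warm medium as needed to keep every culture below 0.8, because ribosome biogenesis transcripts fall as cultures get dense. Split three independent cultures into IAA and ethanol flasks, and include an untagged TIR1 strain with IAA to control for auxin itself.

Depletion usually takes 30 to 60 minutes, so harvest at about seven hours for six hours without protein. Take western samples at zero, 30 and 60 minutes and at harvest, ideally piloting this before Thursday. If depletion is incomplete or the protein returns, use 1 mM and redose midway. For RNA, quickly pellet about 5 OD units and freeze in liquid nitrogen.

Collect RNA at one hour too, since six hours without a nucleolar protein may mostly show the effects of slowed growth. If you are studying rRNA processing, skip poly(A) selection and rRNA depletion.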